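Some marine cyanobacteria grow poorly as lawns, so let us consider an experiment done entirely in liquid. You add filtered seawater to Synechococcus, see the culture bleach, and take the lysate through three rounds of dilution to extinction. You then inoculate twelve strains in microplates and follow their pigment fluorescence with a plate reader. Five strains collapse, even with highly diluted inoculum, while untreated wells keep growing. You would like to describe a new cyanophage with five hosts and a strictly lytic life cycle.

The reader records that cells died without identifying what killed them. An endpoint well, like a picked plaque, can pass along two phages, perhaps because particles stick together or the host releases a prophage. How often this happens is poorly known, so check your own stock. If it is mixed, every strain that only the companion infects is wrongly added to your phage's range. A lytic companion could also hide lysogeny.

First, and above all, sequence the very lysate that went into the microplates. Assemble it de novo and inspect every well-covered contig. Examine reads across doubtful joins to exclude misassembly, and look for mixed bases, because close relatives can collapse into one sequence.

Second, measure capsids and tails on many intact particles by electron microscopy. Plot the values and look for groups before averaging. Measure the entire tail, since contracted sheaths can make one phage resemble two.

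Third, if there are two genomes and two particle types, find each tape measure gene. Tail A divided by tail B should roughly equal gene length A divided by gene length B, so a gene twice as long suggests a tail about twice as long. This pairing is provisional. It requires a difference well beyond your scatter, and it fails for similar tails or tailless phages.

Fourth, connect each collapse to a genome. Run genome-specific PCR on lysed wells from every susceptible strain, with uninfected cultures as controls. Because the inoculum remains in the well, use quantitative PCR and look for a rise over the starting amount. If the stock is mixed, try separating its members on different hosts, then verify and retest them. Confirm the hosts' identities too, as partial 16S sequences can match several genera.

One genome, one particle type and the same phage multiplying on all five strains support your host claim, although rare contaminants can escape detection. Without that evidence, report that the lysate lysed five strains and that its purity was not independently confirmed.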